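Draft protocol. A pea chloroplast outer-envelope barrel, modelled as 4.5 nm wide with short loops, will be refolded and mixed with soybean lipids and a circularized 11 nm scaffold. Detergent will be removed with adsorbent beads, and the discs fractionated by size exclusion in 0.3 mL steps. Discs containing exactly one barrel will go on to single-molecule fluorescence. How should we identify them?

Comments. So far, the only information about each fraction is its apparent size. That is a poor guide to contents whenever particles can also differ in compactness. Intact DNA strands, for example, can fold in leftover salt and run on a gel beside shorter cleavage products, passing for molecules that have cut themselves.

Your equivalent of the folded strand would be a tight disc containing two barrels. Choosing the "smaller" peak could then lead you to report a pair's fluorescence as one molecule's behaviour.

With another barrel, pairs can elute later than singles, and even alongside singles in a smaller scaffold. Probably the extra copy substitutes for lipid while the closed belt limits the perimeter. Whether yours does so needs checking, so add these steps.

1. Compare widths. Two barrels span 9 nm, which is the whole bilayer diameter, so provisionally treat the earlier disc peak as one-copy.
2. Collect the peaks separately, and assign neither by matching it to another scaffold's trace.
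3. Count barrels in cryo-EM class averages from both.
4. Take forward the peak showing one barrel, after checking by calibrated densitometry that it contains one barrel per two scaffold molecules.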